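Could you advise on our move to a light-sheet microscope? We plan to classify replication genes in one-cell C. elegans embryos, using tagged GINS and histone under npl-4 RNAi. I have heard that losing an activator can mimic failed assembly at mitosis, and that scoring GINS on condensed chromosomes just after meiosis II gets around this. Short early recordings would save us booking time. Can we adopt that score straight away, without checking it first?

Check it first, although it is the best replacement to try. Depleting the activator SLD-2 leaves GINS on chromosomes that decondense late, yet little may remain by mitosis. Changing microscopes does not alter that.

Record the same embryos from meiosis II through mitosis, comparing npl-4 RNAi alone with added, verified depletion of SLD-2, DNSN-1 or your candidate. You should detect early chromosomal GINS without SLD-2 and none without DNSN-1. Adopt the early score once those controls separate, and confirm any activation call with bound CDC-45 and reduced EdU incorporation.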